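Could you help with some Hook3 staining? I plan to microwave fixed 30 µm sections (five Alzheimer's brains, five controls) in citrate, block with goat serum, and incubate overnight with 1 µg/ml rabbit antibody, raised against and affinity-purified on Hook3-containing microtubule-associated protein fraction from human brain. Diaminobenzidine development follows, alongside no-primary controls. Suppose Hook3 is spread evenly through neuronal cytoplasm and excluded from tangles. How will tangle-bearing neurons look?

The step I would examine is how the antibody was made. Affinity purification gives specificity when the column carries one antigen, such as a peptide or recombinant protein, and standard staining relies on that. Your immunogen and column were both a mixture. A brain microtubule-associated protein fraction normally contains abundant tau, MAP2 and MAP1, with Hook3 a minor component. The rabbit will probably have made antibodies to tau, and the column will have retained them.

Even a small anti-tau share of 1 µg/ml could matter, because tangles are densely packed tau and retain many normal tau epitopes after citrate retrieval. Goat serum will not block this binding, and your no-primary controls will look clean.

I would therefore expect tangle-bearing neurons to show dark brown, flame-shaped or globose tangles over lighter cytoplasm, probably with stained neuropil threads and plaque neurites, even though Hook3 is excluded. The pale gaps you should see would be masked, falsely suggesting that Hook3 accumulates in tangles. Use an antibody against recombinant Hook3 or a unique peptide, validated on knockout cells. To check the present one, blot it against purified tau and see whether preabsorption with tau removes the tangle staining.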